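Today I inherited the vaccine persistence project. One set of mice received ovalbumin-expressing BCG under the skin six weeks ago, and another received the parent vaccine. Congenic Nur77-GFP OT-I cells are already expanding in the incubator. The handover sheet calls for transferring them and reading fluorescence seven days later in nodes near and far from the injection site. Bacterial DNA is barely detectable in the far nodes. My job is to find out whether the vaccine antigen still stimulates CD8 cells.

I need a signal that will still be informative after a week. GFP may not be. In chronic toxoplasmosis, expanded donors can show no reporter difference at that point despite roughly fivefold more complete dye dilution with antigen. I don't know whether BCG behaves similarly, so GFP counts only if it separates my vaccine groups.

I will therefore add CellTrace Violet just before intravenous transfer and let proliferation settle the question. At harvest, I will keep both node types and the injection site separate, pick out donors by congenic marker, and set the dye-negative boundary on host CD8 cells. My score is 100 times dye-negative donors divided by all donors. For each node type, I want the ovalbumin mean minus the parent-vaccine mean to stay positive over repeats, blocking by experiment.

Could the far nodes serve as background? They could not, because with Toxoplasma they can equal draining nodes even when parasite DNA is scarce beyond the brain. Only the parent vaccine gives me comparable inflammation without ovalbumin. Even then, I would need an earlier harvest to say where division began.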